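A donkey can appear to carry dozens of mixed mitochondrial sites when its reads are mapped to another lineage's reference. Possibly real reads drop out where the sequences diverge, letting nuclear copies show through. Deep sequencing doesn't prevent this, whereas a reference from its own lineage removes most of the excess.

My other reading concerns bacterial surfactants, ranked by the halo around colonies on oil-misted agar. A halo reflects travel as well as potency, so the strain with the strongest extract can lose, probably because its peptides barely dissolve. In each case the measurement has a second input, the groups differ in it, and more data only firm up the wrong ranking.

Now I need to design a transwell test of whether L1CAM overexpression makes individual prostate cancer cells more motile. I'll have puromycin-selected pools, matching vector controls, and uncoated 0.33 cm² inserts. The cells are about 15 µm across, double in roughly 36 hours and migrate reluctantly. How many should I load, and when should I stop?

Does my count have a second input? A cell must get clear of its neighbours to be counted, much as a surfactant must get clear of its colony. And L1CAM, being an adhesion molecule, builds that difference into my groups as ancestry does for the donkeys. Given crowding and time, the overexpressers will probably reaggregate and stay on top, however well I disperse them. A gain in motility can then read as a loss, although the evidence for reversal is limited to one line.

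There's no remapping a swabbed membrane, so I have to deal with this at seeding. At this cell size, 2 × 10⁵ cells cover everything and 2 × 10⁴ cover about a tenth. I'll use the lower number for motility and run the higher beside it. Both lines get a pilot at 4, 8 and 16 hours, and I'll fix at the earliest countable point with sparse cells still mostly single. Thin counts will mean scoring whole membranes and adding inserts. I'll compare L1CAM-to-control ratios at matched times and report each density separately.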